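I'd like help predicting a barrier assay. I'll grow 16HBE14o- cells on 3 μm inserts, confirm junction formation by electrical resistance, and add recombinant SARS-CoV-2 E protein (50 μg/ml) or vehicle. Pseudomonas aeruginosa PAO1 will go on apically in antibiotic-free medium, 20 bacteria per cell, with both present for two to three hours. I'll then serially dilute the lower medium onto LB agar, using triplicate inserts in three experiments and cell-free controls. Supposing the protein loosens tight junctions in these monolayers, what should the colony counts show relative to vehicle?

Let's follow a bacterium from the upper chamber to the plate. It can stay in suspension, stick to a cell, be taken up or find a route between cells. An intact monolayer keeps nearly all of the inoculum on top, so opening even a few routes can raise passage substantially. PAO1 is motile and tends to exploit weakened junctions. Once it is through, a 3 μm pore is wide enough for a rod well under a micrometre across. Some bacteria will stay on the filter, but that loss applies to both groups.

Could our bacterium instead go through a hole left by a dead cell? For that to explain a difference, the protein-treated monolayers would need appreciably more death within two to three hours. PAO1 lacks the rapidly lytic toxin ExoU, and at this dose and duration a confluent, polarized monolayer should remain largely viable. The vehicle group also receives the same bacteria. E protein is membrane-active and 50 μg/ml is a substantial dose, so an LDH or dead-cell measurement on parallel inserts would support the interpretation. Still, nothing given suggests that killing would displace the junction effect we are assuming.

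In the lower chamber, our bacterium can divide, so colonies count both crossers and their descendants. We might get a few doublings at most, but the medium and timing are matched. Growth would erase the difference only if the protein strongly inhibited the bacteria, which we have little reason to expect and could check in cell-free inserts with and without protein.

We should therefore see more colony-forming units in the lower medium with E protein than with vehicle, with both below the cell-free inserts. Vehicle counts may be very low, so we should plate undiluted medium too. The increase would indicate greater bacterial passage, although its size cannot be predicted from junction loosening alone.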